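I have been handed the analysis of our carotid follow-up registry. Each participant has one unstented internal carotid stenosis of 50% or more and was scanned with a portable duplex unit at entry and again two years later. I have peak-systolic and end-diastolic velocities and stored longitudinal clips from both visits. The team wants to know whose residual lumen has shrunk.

Subtracting one velocity from the other is tempting, but plaque can also spread along the artery. Longer stenoses tend to show faster jets at the same lumen area, although viscous resistance would suggest the reverse. I could mistake lengthening for tightening.

So I need total lesion length, L, at both visits, taken in diastole from the view where it looks longest. With L in millimetres and velocities in m/s, I will estimate area in mm² as 0.31 × L/(peak-systolic velocity − 2.02), then cross-check with 0.12 × L/(end-diastolic velocity − 0.63).

I will set aside cases with a denominator near or below zero, or an area larger than the normal distal lumen. Lesions under roughly 7 mm get a flag, since length has no known effect there. Heavy calcification, near-occlusion and contralateral stenosis of 50% or more are out of scope.

Individual changes will be rough. Findings differ between laboratories and duplex lengths are unvalidated, so I want a second reader and a check against any angiographic densitometry before calling anything progression.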